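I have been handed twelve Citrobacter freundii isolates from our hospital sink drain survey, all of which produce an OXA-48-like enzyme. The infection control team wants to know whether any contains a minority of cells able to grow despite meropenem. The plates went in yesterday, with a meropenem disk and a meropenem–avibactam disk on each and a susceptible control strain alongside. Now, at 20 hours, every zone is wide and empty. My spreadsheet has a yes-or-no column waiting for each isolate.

I should put these plates back at 37 °C and read them again at 40 hours in total. In OXA-48-like producers, colonies inside the zone can be invisible today and visible tomorrow, so for now I will take photographs and enter "undetermined". Citrobacter colonies will mean "yes", and only a zone still empty at 40 hours will mean "screen-negative". The control goes back too, since its staying clear argues against drug decay alone. A clear combination zone would suggest that late growth needs the enzyme. Evidence for this timing is thin, so I will confirm positives by population analysis profiling.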